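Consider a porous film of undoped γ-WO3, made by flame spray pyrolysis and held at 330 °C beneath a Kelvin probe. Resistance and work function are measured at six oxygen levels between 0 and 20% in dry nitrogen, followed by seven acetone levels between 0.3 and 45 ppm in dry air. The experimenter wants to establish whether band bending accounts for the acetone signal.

Test the oxygen data before treating them as a calibration. Plot R and φ separately against oxygen concentration, and accept a reference only if both rise reversibly and ln R is linear in φ. On this material the relation can be non-monotonic even in dry gas. A forced line then assigns acetone an affinity change whose size and sign depend on the points selected.

Molecularly adsorbed oxygen may be responsible, altering surface dipoles without a corresponding resistance change. The evidence is limited and the mechanism unproven, so test each film, using SnO2 to verify the apparatus.

If the oxygen series fails, report it unfitted. The acetone series, taken at constant oxygen, may still be log-linear and is then the better guide. Fit it to ln(R/R_air) = Δφ/(mkT), where kT is 52 meV. An m near one is consistent with depletion-controlled transport, whereas a value far below one suggests that band bending alone is insufficient. A proportional dipole contribution can hide within this slope, so linearity does not establish constant affinity.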